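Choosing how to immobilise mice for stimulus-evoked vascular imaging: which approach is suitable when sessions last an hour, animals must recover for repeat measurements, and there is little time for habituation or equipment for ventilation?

I would use medetomidine sedation with a little isoflurane, with the mouse head-fixed and breathing spontaneously. This usually preserves evoked responses, lasts an hour and reverses quickly. Agree these starting doses with your vet.

1. Implant the headplate and window two to three weeks earlier, so that imaging involves nothing painful.

2. Induce briefly with isoflurane, give medetomidine at 0.05 to 0.1 mg/kg subcutaneously, then infuse 0.1 to 0.2 mg/kg per hour. Halve these doses for dexmedetomidine.

3. Reduce isoflurane to about 0.5% in oxygen-enriched air and wait 20 to 30 minutes, keeping that delay fixed across sessions.

4. Maintain 37°C, protect the eyes, and monitor breathing and oxygen saturation.

5. Reverse with atipamezole at about 0.5 mg/kg, give warm saline, and leave several days between sessions.

Medetomidine constricts vessels and slows the heart. If that interferes with your question, or you lack a pump, use about 1% isoflurane alone, which usually preserves dilation but delays it. Avoid adding chlorprothixene, which can nearly abolish arteriolar dilation while wide-field calcium responses look normal. This may not hold in every preparation, so compare responses with and without it if you need it. Ketamine with xylazine works without a vaporiser, but depth drifts and an hour often needs a top-up.

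Isoflurane above about 1.5% tends to blunt responses, while urethane and alpha-chloralose are unsuitable for recovery. Awake imaging is better only if you can spare a week or so for habituation. Whichever you choose, first confirm a repeatable response in two or three mice.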